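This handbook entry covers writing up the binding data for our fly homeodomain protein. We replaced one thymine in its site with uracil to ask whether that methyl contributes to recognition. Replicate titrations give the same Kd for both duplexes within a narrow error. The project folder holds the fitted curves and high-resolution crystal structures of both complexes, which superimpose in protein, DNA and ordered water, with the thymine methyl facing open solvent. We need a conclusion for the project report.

The two complexes have matching structures, so the usual reading applies.

1. Cite the overlay. An unchanged Kd can mislead when the uracil complex rearranges and apparently recovers the lost energy, but here nothing has moved and the methyl touches no protein.
2. Report RT ln[Kd(U)/Kd(T)] with its replicate error, using RT = 0.59 kcal/mol at 25 °C, because the error limits how large an effect could have been missed.
3. Conclude that this methyl contributes little. Methylcytosine duplexes and footprints are unnecessary because the structures already address rearrangement.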